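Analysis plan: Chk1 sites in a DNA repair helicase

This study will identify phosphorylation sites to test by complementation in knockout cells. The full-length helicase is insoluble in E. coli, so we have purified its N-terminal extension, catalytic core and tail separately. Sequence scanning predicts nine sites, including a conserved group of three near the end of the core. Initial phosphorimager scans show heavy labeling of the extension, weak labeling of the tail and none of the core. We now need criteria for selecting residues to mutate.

The usual approach would discard the core and mutate the extension, but this selects for regions that behave well in bacteria. A poorly folded fragment can hide a site that is readily phosphorylated in a shorter piece. The frequency of such misses is not established, so we will classify the core as unresolved and test it.

**Constructs.** We will express about 200 residues around the core cluster and about 120 residues nested inside that span. Boundaries will fall in predicted loops, within the fold where necessary, and preserve each site's flanks. Solubility will be recorded.

**Measurement.** We will calculate (band signal − background) / moles of substrate, alongside kinase-dead, tag-only and no-substrate controls.

**Decisions.** Reproducible, kinase-dependent labeling of any covering fragment will advance a region. Negative fragments will be shortened or shifted, and a region will be provisionally excluded only after short, soluble versions fail. Conserved sites from all positive regions will enter mutagenesis regardless of intensity.

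**Validation.** Because truncation can uncover buried residues, we will assign sites by mass spectrometry, seek them in cellular helicase, and test alanine and glutamate variants for complementation.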